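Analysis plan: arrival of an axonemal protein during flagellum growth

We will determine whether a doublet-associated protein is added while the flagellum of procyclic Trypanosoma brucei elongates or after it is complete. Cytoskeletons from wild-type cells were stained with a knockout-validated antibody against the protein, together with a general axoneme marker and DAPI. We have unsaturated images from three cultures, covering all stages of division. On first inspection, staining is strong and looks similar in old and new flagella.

The natural first approach is to compare the two flagella within each dividing cell and read equal staining as addition during assembly. That approach is appropriate here.

It becomes unreliable when the signal comes from an endogenous C-terminal fusion. Such a fusion can localise to the axoneme yet lose a late protein's enrichment in the old flagellum, perhaps because the 3′ UTR has been replaced or interactions have been disturbed. Confirmation then requires an N-terminal fusion retaining that UTR, or detection without a tag. Our cells are wild type and the antibody detects the native protein, so our measurement is already free of tags. There is also no fluorescent protein that needs time to mature. We will proceed without making additional lines.

1. We will select cells with two kinetoplasts, one nucleus and two traceable flagella, and assign the posterior flagellum as new.
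2. We will trace both flagella in the axoneme marker channel, so that selection does not depend on the staining under study. Overlapping stretches will be omitted from intensity measurements.
3. We will subtract local background from the antibody signal and divide by the length measured. Cells in which both flagella are close to background will be recorded as uninformative.
4. We will divide the new flagellum's value by the old flagellum's value for every cell.
5. We will plot these ratios against the full length of the new flagellum, showing each culture separately.

Ratios close to one across short and long new flagella will be reported as support for incorporation of the native protein during assembly. Ratios well below one will point to later addition, and any consistent excess in the new flagellum will be described separately. If the measurements bear out our first impression, we will conclude that the protein is added as the axoneme grows.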